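**Chloramphenicol selection and IS10 insertion in pSU and pSW vectors**

When a pSU19, pSU24 or pSW23 construct grows larger in E. coli, it is natural to suspect the insert and keep chloramphenicol selection firm. But in constructs carrying paired conjugative transfer origins (oriTs) or the trwB mutations K136T or K275A, the insert keeps its size while the backbone gains 1.3 kb. The extra DNA is the host insertion sequence IS10, which lands repeatedly at the same nucleotide, 53 bp upstream of the cat coding sequence, with a 9 bp target duplication. This happens even in the ordinary cloning strain DH5α, and sequencing only the insert misses it.

Chloramphenicol pressure itself drives accumulation of the enlarged form. A likely but unproven explanation is that these inserts leave cells short of chloramphenicol acetyltransferase and an outward-facing IS10 promoter restores resistance, although the drug might instead stimulate transposition. Lowering the dose helps either way.

**What to do**

1. Select at 10 µg/ml chloramphenicol in plates and broth from the outset. A susceptible plasmid that gains IS10 at 40 µg/ml can stay stable through about a week of daily passage at 10 µg/ml. Chromosomal integrants of a pSW23 construct benefit much less: expect about a third to be free of the insertion at 10 µg/ml, against essentially none at 40 µg/ml.
2. Screen even at the low dose. Digesting a miniprep beside the starting DNA reveals the change, with the pSU19 backbone shifting from 2.3 kb to about 3.5 kb, and PCR across the cat promoter works for integrants. Sequence upstream of cat to confirm that an enlargement is IS10.
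3. If IS10 is present, the first thing to try is restarting from an unaffected clone at 10 µg/ml.

**How far this reaches**

Insertion also occurs at the routine 25 µg/ml, although its frequency there isn't established, so don't rely on that dose to protect a susceptible construct.

Susceptibility depends on the construct, so check each variant separately. A wild-type trwB plasmid stays stable even at 40 µg/ml. Empty vector and many other pSU constructs appear to keep their size in routine use, and the usual selection remains appropriate for them.

The inserts known to be susceptible are all conjugation components. Whether the problem extends to toxic or burdensome inserts in general, other cat vectors or other antibiotics isn't established, so check the backbone before treating those as safe.

For paired-oriT or mutant trwB constructs in these vectors, and as the starting point for similar constructs, select at 10 µg/ml chloramphenicol from the first plate.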